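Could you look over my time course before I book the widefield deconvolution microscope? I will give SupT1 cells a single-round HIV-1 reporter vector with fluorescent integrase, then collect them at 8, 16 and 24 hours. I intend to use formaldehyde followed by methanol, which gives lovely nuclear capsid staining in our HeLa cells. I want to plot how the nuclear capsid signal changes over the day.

Your HeLa recipe needs an addition, or the whole curve may read too low. CPSF6 covers nuclear capsids, and although methanol alone reveals them in HeLa cells, SupT1 and primary CD4+ T cells also require displacement with PF74. Nobody knows why they need both, so other cells, including macrophages, require separate validation.

1. Begin by testing PF74 versus DMSO, each with and without methanol. Verify that integrase fluorescence survives, CPSF6 leaves, and extranuclear capsid intensity holds steady.
2. At 6, 14 and 22 hours, provided complexes have reached the nucleus, move fresh aliquots into 15 µM PF74 or DMSO for 2 hours at 37°C. If shorter pulses prove effective, use the shortest throughout.
3. Attach cells with drug present, fix for 15 minutes in 4% formaldehyde, wash, and apply ice-cold methanol for 10 minutes before staining.
4. Plot capsid intensity within integrase-defined spots, relative to glass-bound virions in the matching DMSO sample.
5. Compare nuclear spot numbers with DMSO at every harvest, because reports conflict on whether PF74 lowers them.

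Reserve untreated aliquots for localization, integrity and DNA exposure. PF74 can dislodge complexes from speckles, open capsids and uncover their DNA.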